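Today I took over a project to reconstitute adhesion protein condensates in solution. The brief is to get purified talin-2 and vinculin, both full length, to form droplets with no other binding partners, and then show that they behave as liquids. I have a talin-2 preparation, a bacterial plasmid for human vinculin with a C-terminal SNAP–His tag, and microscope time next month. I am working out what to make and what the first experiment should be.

The vinculin construct matters most, because both proteins start out autoinhibited. I would instinctively pick N773A/E775A, but it weakens just one of two head–tail contacts, and either remaining contact essentially prevents droplets. I will therefore make full-length N773A/E775A/K944Q/R945Q/K1061Q. These five changes are sufficient, though perhaps not minimal. The isolated D1 domain cannot stand in, probably because binding talin does not by itself build a network.

I will premix this mutant with dimerisation-competent talin-2 and dilute to between 1 and 6 µM each as a first guess. Allowing for stock salt, my buffer will be 10 mM imidazole, pH 7.5, with 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT, 0.25% methylcellulose (4000 cP) and oxygen scavenger.

At one hour at room temperature, I will total the droplet volume and look for fusion and recovery from bleaching. My negative controls will be wild type and the fivefold mutant plus A50I, which prevents talin binding. If every sample stays clear, I will recheck the construct before raising the methylcellulose.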